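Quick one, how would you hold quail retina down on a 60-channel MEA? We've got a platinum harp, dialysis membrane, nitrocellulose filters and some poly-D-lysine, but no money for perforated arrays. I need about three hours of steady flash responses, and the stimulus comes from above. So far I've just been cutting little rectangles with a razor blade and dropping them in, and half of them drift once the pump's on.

I'd use poly-D-lysine on the array, with dialysis membrane over the retina and the harp on top. The membrane spreads the load and lets your stimulus through.

- Coat the clean array with 0.1 mg/ml poly-D-lysine for at least an hour, then rinse well. Soak and rinse the membrane, finishing in Ringer.
- Remove as much vitreous as possible, since it is a common reason pieces won't stick. Cut roughly 3 mm pieces from an area that hasn't folded, away from the pecten, with downward presses of a fresh blade, and round off the corners.
- Transfer with a wide-bore pipette and lay the piece ganglion cell side down. Wick away fluid until it settles flat, add the membrane and harp, and refill immediately.
- Start carbogenated perfusion at about 1 ml/min, aimed at the chamber wall, and build to 4 or 5 ml/min at 32 to 34 °C. Allow 20 to 30 minutes before recording.

If responses fade under the membrane, reduce the load or switch to a nitrocellulose frame. Cut a window wider than the electrode field, stick the photoreceptor side to it, and rest the harp on the paper. This gives better oxygen access, though contact can be less even.

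Handle the tissue gently, because bird retina is prone to spreading depression. Corners tend to set it off in chick and may do so in quail, hence the rounding. If you see a travelling milky wave followed by silence, check its origin for a corner, fold or grip mark, and raise magnesium to about 3 mM.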